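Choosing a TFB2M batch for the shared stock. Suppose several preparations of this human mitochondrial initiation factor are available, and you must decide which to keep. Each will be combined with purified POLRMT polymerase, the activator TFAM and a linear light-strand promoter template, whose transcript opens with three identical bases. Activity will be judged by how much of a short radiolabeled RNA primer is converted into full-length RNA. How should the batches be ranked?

1. Use the 5′-phosphorylated trimer matching positions +1 to +3. In this system, given one nucleotide, it primes efficiently, whereas the dinucleotide slips or dead-ends and the +2 to +4 trimer primes poorly.
2. Supply 10 µM labeled trimer and all four nucleotides at 500 µM, varying only the batch so that differences reflect TFB2M.
3. Incubate at 32°C for 5–15 minutes, staying in the linear phase so that yield tracks activity.
4. Run a denaturing gel retaining unused primer, because yield equals 10 µM × full-length counts ÷ total lane counts.
5. Keep the highest-yielding batch.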